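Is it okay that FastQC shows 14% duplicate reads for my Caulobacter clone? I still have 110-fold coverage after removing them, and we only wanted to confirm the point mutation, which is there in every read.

Yes, that's fine. A duplicate level of 14% is unremarkable for a small bacterial genome sequenced this deeply, and 110-fold coverage after removal is far more than you need to call a point mutation in a clone. With the change present in every read, your mutation is confirmed, and there is no need to resequence or add a Sanger check.

FastQC estimates duplication from the sequences of individual reads, without considering their mates. At this depth, some independent fragments start at the same position by chance, so its figure includes those as well as true PCR or optical duplicates.

For your records, note the mutation, the reference genome and the deduplicated depth at that position, then go ahead and use the strain.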